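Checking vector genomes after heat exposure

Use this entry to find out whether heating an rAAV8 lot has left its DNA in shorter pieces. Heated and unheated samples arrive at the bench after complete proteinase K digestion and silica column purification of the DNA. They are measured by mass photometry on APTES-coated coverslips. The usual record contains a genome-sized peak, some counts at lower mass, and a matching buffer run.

1. Confirm the sample type on the submission form. When intact capsids repeatedly bind to and leave bare glass, they can add low-mass counts that no blank reproduces. These samples have had their capsids digested and removed, so that background cannot arise and the standard DNA analysis applies.
2. Inspect the buffer run. With no capsids present, it is a suitable check for buffer contaminants and instrument noise. Set the lower mass cutoff above that noise.
3. Calibrate with suitable DNA standards on the same surface, because DNA and protein give different contrast per unit mass.
4. Record replicates at matched concentrations and acquisition times, so that crowding and sampling do not distort the comparison.
5. Divide the counts between the cutoff and the genome peak by all counts above the cutoff. Use identical windows throughout so that the fractions are comparable.
6. Report a reproducible increase over the unheated sample as more short DNA. State that this is a fraction of detected molecules, since one broken genome can yield several pieces.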